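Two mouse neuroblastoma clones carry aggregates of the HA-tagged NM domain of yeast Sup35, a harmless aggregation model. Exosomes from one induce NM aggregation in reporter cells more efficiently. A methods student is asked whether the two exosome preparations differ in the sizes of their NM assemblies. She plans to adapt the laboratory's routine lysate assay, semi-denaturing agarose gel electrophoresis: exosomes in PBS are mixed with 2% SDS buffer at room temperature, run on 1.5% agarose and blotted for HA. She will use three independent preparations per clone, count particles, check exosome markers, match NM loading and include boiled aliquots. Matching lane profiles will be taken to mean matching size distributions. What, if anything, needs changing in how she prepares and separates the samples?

Your blot will show how far HA-tagged material migrates after exposure to 2% SDS, so the issue is how closely that material resembles what was inside the exosomes.

The membranes should be little obstacle, since that much SDS dissolves them. Marker checks, particle counts and matched NM loading address differences in the preparations and the amount applied. Your boiled aliquots will show whether a smear is heat-sensitive polymer.

But consider what SDS does to the assemblies themselves. The routine assay works because amyloid cores survive at room temperature while most weaker contacts break. A large cluster of short fibrils can therefore give the same smear as those fibrils packaged separately, and an SDS-sensitive oligomer will run as monomer. Boiling cannot reveal either loss, because both have already happened in the unboiled sample. Even small oligomers that survive will be poorly separated from monomer on 1.5% agarose.

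Would that matter here? The number and size of separate particles could well affect seeding, and nothing you describe establishes that all exosomal NM is SDS-resistant. The clones could differ in exactly the species the assay erases and still give matching lanes in all three preparations. You could then conclude only that their SDS-resistant cores look similar.

Cross-linking before adding SDS would preserve weak contacts, but in a crowded vesicle it could also join mere neighbours, and large products would remain hard to size. Separating without SDS is more direct.

I would therefore open the exosomes with a mild non-ionic detergent, without sonication or a clearing spin, and separate them by sedimentation velocity on sucrose gradients, with size standards spanning monomer to large complexes. Boil and blot every fraction, including the pellet, for HA, and keep your agarose gel as the companion measure of SDS-resistant cores. Run soluble NM in parallel to locate the monomer, and check that an exosomal membrane marker shifts to the light fractions, so that surviving vesicles are not mistaken for large assemblies.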